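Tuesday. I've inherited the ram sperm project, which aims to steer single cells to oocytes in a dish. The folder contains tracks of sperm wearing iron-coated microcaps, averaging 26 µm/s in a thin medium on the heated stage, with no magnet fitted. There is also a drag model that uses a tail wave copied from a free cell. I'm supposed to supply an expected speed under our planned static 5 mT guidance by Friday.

None of these tracks shows a head being held by a field, and the model's tail can't respond to being held. That matters because capped bull sperm go about 1.6 times faster under such guidance without beating faster. Restricted yaw probably changes the waveform, which a fixed wave cannot reproduce.

I'll pencil in 26 × 1.6, about 42 µm/s. Support is limited even for bulls, though, so ram cells need their own measurement.

I'll borrow coils and take three-second clips at about 500 frames per second, at zero and 5 mT. Smoothing positions over 0.1 seconds will give me path speed, v, and tail curvature will give me frequency, f. If the same thing happens here, v/f will climb while f stays put. I also want to see one cell speed up and slow down as I switch the field, and empty caps stay still, so I can rule out pulling.

On Friday I'll report the measured guided speed, plus forward progress for delivery times, in case the paths are helical.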